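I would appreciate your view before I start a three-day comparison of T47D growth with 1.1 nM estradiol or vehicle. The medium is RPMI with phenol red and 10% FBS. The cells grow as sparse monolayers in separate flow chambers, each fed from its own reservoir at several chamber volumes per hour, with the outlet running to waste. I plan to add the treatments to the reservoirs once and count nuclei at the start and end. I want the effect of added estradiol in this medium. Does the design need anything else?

Run it as you have planned, with one addition to each reservoir and counts at the start and end.

The familiar difficulty with this experiment arises in static wells. There, T47D cells release something that accumulates in the medium, raises baseline growth and reduces the extra response to estradiol. A weak result can then be mistaken for saturation by background estrogen, and the remedy is to replace all the medium and treatment daily.

Your chambers are flushed several times an hour, and the outflow goes to waste. The cells never sit in days-old conditioned medium, and nothing they release returns to the reservoir. It makes no difference whether the factor inhibits estrogen signaling or drives ER-dependent growth itself, since it is carried away in both cases. Your vehicle chambers receive the same flow, so they are the proper comparison.

Divide each chamber's final count by its starting count, then divide the mean for estradiol by the mean for vehicle. Report that ratio as the effect of added estradiol on T47D growth in your perfused medium.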